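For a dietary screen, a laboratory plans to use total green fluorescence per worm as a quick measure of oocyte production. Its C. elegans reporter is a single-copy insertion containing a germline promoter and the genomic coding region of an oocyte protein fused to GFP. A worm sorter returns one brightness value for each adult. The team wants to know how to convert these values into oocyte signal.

Whole-animal fluorescence sums light from every tissue in which any part of the construct drives expression. Native introns count among those parts, and they may activate a germline transgene in the intestine, possibly through GATA-factor sites. Thus total brightness = background + germline GFP + GFP elsewhere.

Subtracting untagged worms removes only the background. Assuming that the promoter makes the last term zero would let a change in gut expression pass for a change in oocytes.

To estimate that term, list the retained native sequence, scan both intron strands for candidate sites, and image whole worms with long exposures. Motifs arise by chance, and the effect has no established size, so the images matter most. Within the intestine, brightness = autofluorescence + gut GFP. Subtract the mean of untagged worms matched for age, diet and settings. A remainder exceeding their variation, specific to the GFP channel and repeated in independent insertions, is probably real.

If you find one, measure oocytes directly in images, or rebuild from cDNA with synthetic introns and verify that reporter before screening.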